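A short catheter tube implanted under a mouse's skin becomes plugged with tissue and immune cells. Bacteria inside can then survive an effective antibiotic, probably because little drug gets in. Investigators split the tubes lengthwise before use to expose the bacteria.

Biochemists face a related difficulty when they add a wall-digesting enzyme to intact bacteria. Sheltered wall probably survives, tethering unwanted proteins that contaminate the preparation. Digestion is therefore better done after the cells are broken. In both cases, an apparent failure to act is probably a failure to arrive.

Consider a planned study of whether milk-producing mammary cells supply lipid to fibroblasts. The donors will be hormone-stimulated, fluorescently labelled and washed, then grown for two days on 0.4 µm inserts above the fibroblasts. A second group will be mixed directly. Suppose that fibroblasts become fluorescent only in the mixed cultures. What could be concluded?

The separated cultures differ in two ways: the cells cannot touch, and everything exchanged must cross a barrier. Barriers reduce the apparent effect of whatever they obstruct. The membrane stands where the plug and the bacterial envelope stood, with lipid as the agent seeking entry. Large vesicles or budded droplets might be excluded, making transfer look dependent on contact when it is not.

No such conclusion is yet justified. With neutrophil donors, 0.4 µm inserts can miss transfer that conditioned medium detects, possibly through size selection, and mammary cells need checking for the same problem. Since this barrier belongs to the apparatus, it can be omitted altogether. Pair the inserts with 24-hour donor medium, cleared of cells at 300 × g for five minutes, with its floating fat retained. Apply one portion unfiltered and another after passage through a 0.4 µm filter. Uptake from the unfiltered portion would show that contact is unnecessary. Its loss on filtration would suggest a large carrier, provided that albumin-bound probe alone passes the filter without sticking.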